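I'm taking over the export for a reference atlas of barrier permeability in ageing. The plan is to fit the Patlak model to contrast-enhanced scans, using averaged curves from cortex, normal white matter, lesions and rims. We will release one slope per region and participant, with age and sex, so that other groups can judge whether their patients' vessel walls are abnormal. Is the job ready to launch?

One number is going to represent wall quality across tissues that are built differently. Yet the amount getting through any partition depends on its size as well as its quality. Once only the combined figure is kept, nobody can tell which differed.

Our slope is essentially permeability times vessel surface. Users could take richly supplied cortex for leaky tissue, or underestimate damage in lesions that have lost vessels.

Could I just release values corrected for the intercept, plasma volume (vp)? That would assume vp measures surface. Lesions can have fewer, wider vessels, with more plasma behind each patch of wall, so the correction might conceal a real abnormality. I can't borrow a direction from the literature either, because some labs find higher vp in lesions and rims, and others lower.

The export needs changing first. I'll include vp beside every slope, check how both vary across our regions, and plot them together to inspect overlap and linearity. I'll publish regional contrasts with and without vp, allowing for repeated measures, with confidence intervals and the vp effect. The slope column will be labelled "leakage per tissue volume", and the adjusted table will carry a note that a vanished difference doesn't exclude more permeable vessels.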